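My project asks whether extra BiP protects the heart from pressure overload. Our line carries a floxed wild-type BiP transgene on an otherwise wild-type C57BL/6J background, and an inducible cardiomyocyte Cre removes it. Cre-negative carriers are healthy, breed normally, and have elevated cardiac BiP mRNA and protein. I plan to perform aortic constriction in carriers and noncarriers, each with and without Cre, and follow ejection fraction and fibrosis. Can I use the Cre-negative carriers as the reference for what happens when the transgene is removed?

The natural first choice is to compare carrier littermates with and without Cre, and you should do exactly that.

That choice becomes risky when a floxed transgene is keeping a homozygous mutant alive, particularly if the mutant protein is still made. The Cre-negative animals may then have enough functional protein for everyday life but too little for a challenge, and controls with a native wild-type allele are needed. Your background is wild type. Every mouse already has two working BiP genes, and the transgene only adds to their output, so there is no incomplete rescue to uncover.

Give all four groups the same induction treatment and allow any temporary cardiac effects of Cre to resolve. Record baseline echocardiograms, then randomize the mice to constriction or sham surgery. Confirm transgene deletion, check that pressure gradients are comparable, and assess function and fibrosis blind, with your usual humane endpoints.

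If deletion worsens the outcome in carriers beyond any effect of Cre in noncarriers, read that as evidence that extra BiP in cardiomyocytes is protective.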